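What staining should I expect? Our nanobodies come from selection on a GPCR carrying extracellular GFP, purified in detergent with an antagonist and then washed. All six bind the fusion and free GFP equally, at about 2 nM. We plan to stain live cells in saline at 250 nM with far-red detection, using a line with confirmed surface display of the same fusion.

Best answer: Trapping of the receptor inside the cell is the usual concern, but your confirmed surface display answers it.

Your test does omit something present during purification, and binding can fade when a helper goes missing. A mutant gene activator can similarly fail on an isolated DNA repeat yet work on the full promoter. With GPCRs, some nanobodies stain cells only when a drug occupies the pocket.

That requires the binding site to depend on the receptor's state. Yours bind free GFP just as tightly, so neither receptor nor drug contributes. Expect all six to stain. Incubate for an hour in cold saline, wash, and compare with receptor-negative cells as usual.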